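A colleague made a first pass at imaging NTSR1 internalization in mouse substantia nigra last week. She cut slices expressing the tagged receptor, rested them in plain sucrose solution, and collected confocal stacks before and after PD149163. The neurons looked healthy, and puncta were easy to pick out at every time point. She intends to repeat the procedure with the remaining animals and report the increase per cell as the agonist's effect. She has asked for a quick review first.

Healthy neurons can pull NTSR1 off their surface before imaging starts, most likely in response to peptide released by slicing. Her first stack may therefore show partly stimulated cells. Subtracting it cannot restore the surface receptors already lost, so her increase risks understating the effect.

The essential revision is to let the tissue recover under a reversible antagonist, 1 μM SR48692, and withdraw it only at the microscope. She need not avoid this for fear of carryover, since 10 μM PD149163 still produces clear internalization.

She should cut at 250 μm in 4 °C carbogenated solution made of (mM) 87 NaCl, 75 sucrose, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 0.5 CaCl₂ and 7 MgCl₂. The same solution serves for 30 minutes of recovery at 33 °C and for holding at room temperature. Antagonist must cover all of the holding period and may reasonably begin with recovery.

For imaging, a slice goes into antagonist-free, carbogenated ACSF at 31–34 °C, made of (mM) 125 NaCl, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 2 CaCl₂ and 1 MgCl₂. She should acquire the starting stack, add the agonist, and reimage at 15-minute intervals for an hour. Some vesicle-sized puncta will be there initially, so every slice is its own reference.

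She also needs untreated slices and slices left in antagonist. Their counts should be steady or drift down, and the agonist group should diverge within 15–30 minutes. A slow rise despite good membrane labeling calls for more washout. Between runs, she should replace agonist-exposed components and clean antagonist-exposed ones with 70% ethanol followed by water.

Support for this revision is limited and qualitative, so her original procedure belongs in a pilot alongside it. Her report should acknowledge that remaining antagonist could affect onset, potency and responses to low doses.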